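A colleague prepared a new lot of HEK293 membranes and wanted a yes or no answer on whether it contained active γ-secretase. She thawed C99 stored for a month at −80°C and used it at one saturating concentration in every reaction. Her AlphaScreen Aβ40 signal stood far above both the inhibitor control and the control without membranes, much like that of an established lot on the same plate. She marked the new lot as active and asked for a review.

Her conclusion stands. The age of a C99 stock matters when a bead assay is used to follow a titration down to low substrate, as in measuring Km. Product is scarce there, and stored material can give scattered or stepped readings, apparently because aggregates bring beads together. Such work calls for newly purified substrate and evidence that real reactions dilute proportionally.

Here every reaction was at saturation. There are no low-substrate points to distort, and no kinetic constant is being estimated. Frozen C99 can remain highly active under these conditions, so thawing an aliquot was a sensible choice.

The ordinary controls answer her question. The wells without membranes show that the substrate alone does not account for the signal, the inhibitor shows that the signal depends on γ-secretase, and the established lot shows that the assay worked that day. She needs no further purification or repeat plate. She should record the lot as active at saturating C99, note the substrate batch as usual, and put the membranes into use.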